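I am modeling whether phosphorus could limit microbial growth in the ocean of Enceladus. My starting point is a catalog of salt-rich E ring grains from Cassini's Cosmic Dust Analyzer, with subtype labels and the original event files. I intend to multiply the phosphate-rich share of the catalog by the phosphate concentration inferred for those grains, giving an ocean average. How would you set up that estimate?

Calculate the share from impact-triggered spectra alone, dividing their phosphate-rich count by their salt-rich count, and then multiply by your concentration. Recordings triggered by Na⁺ omit that line, which apparently costs phosphate grains their salt-rich label, while cluster peaks preserve it for chlorides and carbonates. Roughly a third of salt-rich spectra are impact-triggered, so the whole catalog would probably put your ocean value nearly threefold too low. Keep that value as a conservative model run. The evidence is sparse, so check by cropping impact-triggered spectra just after Na⁺ and reclassifying them.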